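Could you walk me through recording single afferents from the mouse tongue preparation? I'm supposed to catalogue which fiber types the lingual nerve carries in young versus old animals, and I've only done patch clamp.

I'd use an ex vivo tongue and lingual nerve preparation with teased-fiber recording. Unlike patching, it is extracellular, and the skill is mostly dissection, so practice on young animals first.

- After euthanasia, split the mandible, trace the lingual nerve as far centrally as possible, and remove it with the tongue without stretching it. Avoid confusing it with the hypoglossal, which enters further back and ventrally.
- Pin the tongue dorsal side up in carbogenated, bicarbonate-buffered synthetic interstitial fluid at pH 7.4 and 32°C, flowing at 5 to 10 mL/min. Hemisection helps oxygenation but can damage midline fields.
- Lead the nerve onto a mirror in an adjoining chamber under mineral oil. Desheath it and lay fine filaments over a silver or platinum wire, with a reference nearby. Start with 1,000 to 10,000 times gain, a 300 Hz to 5 kHz passband and 20 kHz sampling.
- Search electrically, since probing misses mechanically insensitive fibers. Split filaments until you have an all-or-none spike of consistent shape.
- Divide conduction distance by latency. Usual mouse cutoffs are below 1.2 m/s for C-fibers and above 10 m/s for A-beta, with A-delta between. Brief pulses help keep fast spikes clear of the artifact.
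- Apply brushing, von Frey filaments, force steps, cooling to 10°C and finally heating to 48°C, resting a minute or two between stimuli.

If everything is silent, check for saline shorting the electrode, then tease a fresher stretch of nerve.

A reasonable starting design is six to eight mice per group, at 3 to 6 and 20 to 24 months, interleaved and analyzed by animal. Log unresponsive units and yield, because fragile old preparations can mimic fiber loss. The distal nerve also carries chorda tympani fibers, so include tastants if those count. A type absent from 50 units could still make up about 6% of fibers, so before calling one missing, search both ages with its own stimulus, such as cooling, and tally those units separately.

Teasing gives a biased sample, so fix the opposite nerve for electron microscopy to count myelinated and unmyelinated axons. If you need molecular types, use retrograde tracing with trigeminal ganglion staining.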